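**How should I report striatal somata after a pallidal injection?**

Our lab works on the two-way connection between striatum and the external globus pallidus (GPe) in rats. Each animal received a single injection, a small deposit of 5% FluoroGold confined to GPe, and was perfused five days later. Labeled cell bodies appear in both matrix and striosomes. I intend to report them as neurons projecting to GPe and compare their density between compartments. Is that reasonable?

**Best answer:** Your only label is FluoroGold, which travels retrogradely and does not ordinarily cross synapses. That makes the usual reading appropriate.

Reciprocal wiring causes ambiguity with an agent such as AAV1, which can label both the neurons projecting to an injection site and those receiving its output. Results with that virus are mixed across labs, so if you ever adopt it, check its distribution against terminal and retrograde tracer maps. Your present experiment needs no such direction test.

Outline the striosomes with mu-opioid receptor staining, and pair each with a neighboring matrix region of the same size inside the labeled territory. Count filled somata, divide by area, and compare compartments using the rat as your unit.

Show the injection sites and inspect the pipette tracks for leakage, as in any tracing study. Damaged passing fibers can also take up FluoroGold, which deserves its customary mention. Then report the cells as retrogradely labeled from GPe.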